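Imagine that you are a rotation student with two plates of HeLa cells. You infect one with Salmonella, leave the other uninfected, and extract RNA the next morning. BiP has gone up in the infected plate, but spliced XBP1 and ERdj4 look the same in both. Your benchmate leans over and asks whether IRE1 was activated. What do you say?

Say that you cannot tell yet. Splicing takes scissors, IRE1, and glue, RTCB. Infection can remove the glue while IRE1's kinase keeps signalling to JNK.

So look at the sensor itself, starting one hour after infection. Blot Ser724-phosphorylated and total IRE1, take their ratio, and divide by the ratio in mock cells harvested alongside. Blot RTCB too, and use knockdown to ask whether JNK activation needs IRE1. Then give two verdicts, one for kinase signalling and one for splicing. Not every laboratory sees them diverge, so test it yourselves.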